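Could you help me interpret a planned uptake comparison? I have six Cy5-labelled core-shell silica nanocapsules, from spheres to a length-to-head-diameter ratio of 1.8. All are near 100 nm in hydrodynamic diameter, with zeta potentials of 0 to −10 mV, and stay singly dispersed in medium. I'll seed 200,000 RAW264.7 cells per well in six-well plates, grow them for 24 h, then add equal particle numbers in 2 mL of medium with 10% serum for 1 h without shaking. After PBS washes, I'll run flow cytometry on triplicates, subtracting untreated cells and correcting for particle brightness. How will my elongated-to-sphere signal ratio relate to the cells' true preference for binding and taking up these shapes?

Let's start with how particles reach the cells. Two millilitres over 9.6 cm² gives us a depth of about 2 mm. A 100 nm particle diffuses at roughly 5 µm² per second, travelling around 200 µm in an hour. Even as solid silica it would settle only about 25 µm in that time, and a capsule will settle less.

Could unequal settling mimic a shape effect? Matched hydrodynamic diameters give us nearly matched diffusion, so even a twofold difference in buoyant mass would shift delivery by roughly 10% or less. Aggregates would change that, but our particles stay single.

Next, could the cells strip the unstirred layer, making every shape look alike? Allowing for incomplete cell coverage, diffusion can supply roughly 5% of the dose in an hour. To approach that ceiling, each of our roughly 400,000 cells would have to clear about 250,000 µm³ of medium, a couple of hundred times its own volume. Near-neutral, serum-coated particles generally stick on very few encounters, so we expect capture well below that. We can check by converting cell-associated fluorescence into a fraction of the dose. A few tenths of a percent means little distortion, whereas several percent means the ratio is being squeezed towards one.

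Finally, PBS leaves some particles on the cell surface, and the cytometer counts them along with internalised ones. That suits a question about binding and uptake together, although it cannot separate them.

So we should expect the brightness-corrected ratio to track the cells' real preference reasonably well at this dose and time. A ratio of two would mean about twice as many elongated particles bound or taken up per cell, with settling far too weak to explain it. We can run the plan as it stands and report the result as cell association at one hour.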